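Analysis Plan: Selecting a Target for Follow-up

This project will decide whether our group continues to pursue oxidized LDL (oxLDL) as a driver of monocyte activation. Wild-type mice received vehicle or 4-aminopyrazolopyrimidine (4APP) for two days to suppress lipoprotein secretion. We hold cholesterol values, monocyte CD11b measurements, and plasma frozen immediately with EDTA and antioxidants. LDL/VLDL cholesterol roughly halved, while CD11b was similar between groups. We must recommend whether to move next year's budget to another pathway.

The recommendation will depend first on whether oxLDL per mL of plasma fell. Relative to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. Because oxidation of the residual LDL can nearly double after 4APP, halved cholesterol is compatible with exposure near 100% of vehicle. CD11b could then stay level even if oxLDL drives it.

1. We will treat cholesterol solely as evidence of drug action.
2. We will assay equal plasma volumes for apolipoprotein B (apoB) and for oxidized phospholipids with the E06 antibody, including native and oxidized LDL standards.
3. Before examining treated samples, we will fix a depletion cutoff from assay precision and the spread among vehicle mice. It will apply to E06 per mL. E06/apoB will be reported separately, since it describes oxidation per particle.
4. We will isolate LDL by gel filtration, pooling within groups if necessary, and measure 8-isoprostane at equal protein concentrations. Multiplying relative oxidation by relative LDL concentration will provide a second estimate of exposure.
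5. If the cutoff is missed, we will classify the hypothesis as untested and advise against dropping it on these data. The next experiment will also reduce oxidation, using mice deficient in the oxidase Nox2. Drug and vehicle will be compared within each genotype, because the deficiency has its own effects.
6. If depletion lowers CD11b in that experiment, we will add back oxidized or native LDL at matched apoB, checking every native batch for background oxidation. Only the oxidized form should restore activation.

We will favor moving the budget only if substantial depletion is verified and the CD11b estimate is precise enough to exclude a meaningful change.

Support for the offset is limited to brief dosing in C57BL/6 mice, and its cause is unknown. Our own plasma measurements will therefore determine whether it occurred.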